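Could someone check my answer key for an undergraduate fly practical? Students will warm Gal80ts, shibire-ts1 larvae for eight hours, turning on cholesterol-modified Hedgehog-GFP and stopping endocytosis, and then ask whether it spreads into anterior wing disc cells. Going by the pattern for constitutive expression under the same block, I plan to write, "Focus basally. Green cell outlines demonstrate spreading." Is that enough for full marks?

That key would penalize correct observations. Blocked constitutive discs do show basal outlines, along with puncta. Your students will be starting expression with the block, and that protein reaches anterior cells mainly as puncta, with no basal buildup to be seen. Anyone focusing only at the bottom could wrongly report that little or nothing spread. Have them take sections about every 0.5 µm through the whole epithelium before picking an image. Give full marks for "Anterior puncta at apical and basolateral levels show that Hedgehog-GFP spread despite the block."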